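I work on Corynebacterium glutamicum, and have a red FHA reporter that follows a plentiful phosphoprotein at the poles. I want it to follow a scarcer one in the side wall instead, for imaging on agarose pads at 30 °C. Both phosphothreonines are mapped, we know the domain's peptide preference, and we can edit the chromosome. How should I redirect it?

This job asks a binder to abandon one complete protein for another. A preferred sequence is only part of that choice, which probably also reflects additional contacts and the supply of each site. Your polar protein could have both advantages, so copying its motif may cost you months and leave the reporter at the poles. For Corynebacterium, that is a suspicion to test.

In cells, an FHA domain's target isn't dictated by the phosphopeptide alone. First confirm that an alanine at the polar phosphosite removes the signal. Compare domains with different preferences, and suspect availability if all go to the poles. Model both whole substrates with your domain, then mutate contacts peculiar to the polar one from each side and together, checking phosphorylation, reporter levels and aggregation. In the alanine background, try other domains, or transfer any supported surface along with the motif. Both routes are unproven, so require side-wall signal to depend on the kinase and the new threonine, then retest with the polar site restored.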